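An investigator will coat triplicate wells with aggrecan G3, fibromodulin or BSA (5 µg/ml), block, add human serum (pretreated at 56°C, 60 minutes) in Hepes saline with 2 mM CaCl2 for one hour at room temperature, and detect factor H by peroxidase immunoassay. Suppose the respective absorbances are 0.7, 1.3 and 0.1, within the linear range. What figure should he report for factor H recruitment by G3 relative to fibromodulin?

Subtracting the BSA background gives 0.6 for G3 and 1.2 for fibromodulin, so G3 appears to recruit half as much factor H.

Because the source is serum, that comparison could be distorted if the coated proteins activated complement and acquired C3b, which itself binds factor H. This would require working C3 convertases. However, an hour at 56°C inactivates C1, C2 and factor B, disabling convertase formation by the classical, lectin and alternative pathways. The buffer also has no added magnesium, which convertase assembly requires. Appreciable C3b deposition is therefore not expected, whereas factor H is comparatively heat-stable and remains available to bind.

The simple calculation stands, and the readings are within the linear range, so their corrected ratio is meaningful. He should report that G3 recruits about 50% as much factor H as fibromodulin under these coating conditions, calculated as (0.7 − 0.1)/(1.3 − 0.1) = 0.50.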